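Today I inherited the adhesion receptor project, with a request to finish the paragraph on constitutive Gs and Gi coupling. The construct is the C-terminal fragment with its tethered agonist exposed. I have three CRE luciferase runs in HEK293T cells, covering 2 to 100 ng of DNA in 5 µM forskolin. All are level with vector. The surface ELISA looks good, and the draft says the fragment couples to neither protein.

I cannot keep that sentence yet. A fragment pushing cyclase up through Gs and down through Gi could give these same plates, and repeating them would just reproduce the balance.

My first job is to shift the background. After a forskolin calibration, I'll redo the titration without forskolin, where Gs is easiest to see, at 5 µM, and near 50 µM, where Gi has more activity to suppress. Each condition gets its own vector denominator, with total DNA held constant.

Then I'll take away one pathway at a time. Under pertussis toxin at submaximal forskolin, an upward shift would implicate Gi/o, and a dose-dependent rise past vector would implicate Gs. Gz would escape that block. In Gαs/olf knockouts, I'll look for lost stimulation and new suppression relative to parental cells. If their forskolin response collapses, I'll add back C-terminally truncated Gαs, which supports cyclase without coupling to receptors. Both manipulations need known Gs and Gi controls.

Any activity gets checked by dissociation BRET and by deleting the first three tethered-agonist residues at comparable surface expression. Meanwhile, the draft will say that we saw no net change under this condition.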